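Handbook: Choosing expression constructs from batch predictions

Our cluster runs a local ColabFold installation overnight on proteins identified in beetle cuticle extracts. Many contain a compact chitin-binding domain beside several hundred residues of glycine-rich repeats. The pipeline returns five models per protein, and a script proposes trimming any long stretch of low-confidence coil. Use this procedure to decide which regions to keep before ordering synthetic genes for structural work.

1. **Check alignment depth before approving any trim.** Count the non-gap sequences at each residue. The pipeline's MMseqs2 search can leave repeats nearly empty, probably because it suppresses compositionally biased matches, and such regions tend to emerge as coil. A healthy total may come entirely from the binding domain. Five models fed the same alignment share its omissions.

2. **Prepare poorly covered proteins for a second search.** Cut them into pieces under about 1,000 residues without splitting domains. Leave repeats unmasked, since masking discards the information you need. Regions that are already deeply covered stand to gain little.

3. **Run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits.** This is the decisive change, because it can deepen the alignment by a factor of hundreds and turn coil into a consistent candidate fold.

4. **Filter at a minimum of 50% query coverage and 20% identity.** These are workable starting values with no claim to be optimal. Reduce the coverage cutoff if it removes homologues of the short binding domain.

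5. **Overlay the two depth profiles.** Added sequences inform the repeats only if they align there.

6. **Generate five models with eight ensemble passes, then relax them with Amber.** Ensemble passes resample the alignment, so raising the recycle count is no substitute.

7. **Look for a recurring topology across models, separate runs and other repeat domains.** If one appears, retain the region in a construct, even at a pLDDT around 50. Do not rely on atomic details.

8. **Record both searches, with depth and pLDDT for each domain.** Colleagues need to know when a fold depends on the alignment.

9. **Test the candidate in the relevant physical state.** Support for this procedure is limited, hits may share only composition, and AlphaFold2 can invent solenoids. Use diffraction, chemical shifts, NOE contacts or electron microscopy. Circular dichroism alone can confuse polyglycine-II or polyproline-II conformations with true disorder.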